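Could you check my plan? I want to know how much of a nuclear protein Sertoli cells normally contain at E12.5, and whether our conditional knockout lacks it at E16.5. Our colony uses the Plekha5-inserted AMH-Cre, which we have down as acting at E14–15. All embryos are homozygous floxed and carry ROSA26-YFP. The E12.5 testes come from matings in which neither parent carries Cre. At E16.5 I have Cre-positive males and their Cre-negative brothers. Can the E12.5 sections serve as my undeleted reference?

A hasty review would reject your E12.5 sections as already recombined and cost you litters for nothing. That worry applies to embryos carrying AMH-Cre, which can activate a reporter in essentially all Sertoli cells by E12.5, with protein loss about a day later. Your E12.5 embryos come from two Cre-negative parents, so they have no recombinase. Use them as planned.

1. Confirm sex, floxed alleles and Cre status from each embryo's spare tissue.
2. Stain all groups together for the target, YFP and a Sertoli marker that does not depend on the target. GATA4 or WT1 is a reasonable choice, combined with position inside the cords, since both label other somatic cells too.
3. Image with identical, unsaturated settings. Leave out the PAX8-positive rete testis, where this driver is inactive.
4. At E12.5, measure nuclear target intensity in Sertoli cells, subtract background and average within each embryo. This is your undeleted reference.
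5. At E16.5, compare mutants with their Cre-negative brothers, because normal expression may change with age. For each mutant, divide YFP-positive Sertoli cells by all Sertoli cells, then divide YFP-positive cells lacking the protein by all YFP-positive Sertoli cells.
6. Check that any neighboring cells that normally express the target still stain, and confirm excision by PCR on sorted YFP-positive cells. Note any shortage of Sertoli cells, since recombined cells may have died.
7. Treat embryos as the replicates, and draw them from several litters.

If the protein is missing, write that it was absent by E16.5. Neither of your questions requires an onset date, so you need no earlier collections. Timing results for this driver are mixed between labs, so if you later want to state when it starts, check Cre-positive embryos from your own colony, beginning before E12.5.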